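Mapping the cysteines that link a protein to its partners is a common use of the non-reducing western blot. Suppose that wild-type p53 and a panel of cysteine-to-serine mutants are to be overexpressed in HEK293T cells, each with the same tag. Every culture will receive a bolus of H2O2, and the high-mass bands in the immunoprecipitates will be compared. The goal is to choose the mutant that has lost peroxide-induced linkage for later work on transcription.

A mutant can only be seen to lose complexes that the wild type forms. In standard DMEM, with 4.5 g/L glucose, even wild-type p53 shows no clear complexes after a peroxide bolus, so the panel would be uninformative. Low-glucose culture brings the signal to roughly the level produced by diamide.

Culture the whole panel in 1 g/L glucose before treatment, initially trying overnight and several days, since the adaptation period is not established. Give each construct untreated and diamide controls, sample at about 15 minutes and report the glucose concentration. Choose the mutant by its loss of induced, reducible bands under these conditions.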